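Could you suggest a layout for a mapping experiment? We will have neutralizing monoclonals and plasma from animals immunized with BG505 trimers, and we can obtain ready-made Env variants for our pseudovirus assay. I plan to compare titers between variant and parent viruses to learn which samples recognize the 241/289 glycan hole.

Most people would first fill the hole with the 289-glycan knock-in, P291S, and count whatever stops neutralizing. However, some guinea pig antibodies against neighboring C3/V4 also fail on that virus, and you would mislabel them.

Instead, titrate in duplicate against the parent, three separate knock-ins (S241N, P291S and T465N), and mutants at 339, 363, 392, 357–360 and 396. Include VRC01, and investigate any variant that markedly changes its potency. For plasma, score a titer under half the parent's as a loss. This layout is a starting point that still awaits validation.

S241N loss with most C3/V4 changes tolerated favors the hole. Confirm that by electron microscopy, since S241N blocks some fusion-peptide antibodies too. Retained S241N activity with dependence on glycans 339/392 favors guinea pig-type C3/V4. Losses at 357–360 or 396 indicate only the C3 region, because C3/465 antibodies also suffer there. T465N cannot identify those alone, as it also impairs some macaque V1 and interface antibodies.

Make each call from the complete profile, and list samples that lose only against P291S as unresolved.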